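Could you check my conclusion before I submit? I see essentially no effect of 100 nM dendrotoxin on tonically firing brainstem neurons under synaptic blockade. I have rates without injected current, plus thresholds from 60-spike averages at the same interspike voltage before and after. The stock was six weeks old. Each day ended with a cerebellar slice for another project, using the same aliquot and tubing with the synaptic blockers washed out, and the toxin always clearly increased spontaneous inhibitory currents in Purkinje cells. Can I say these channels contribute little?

An unchanged recording can come from channels that matter little or from toxin that failed to block them. The second explanation is a concern with unverified stock older than roughly four weeks, because frozen aliquots may lose activity. Your Purkinje cells settle that question: the same aliquots worked through the same tubing on the same days. That outweighs their age, so proceed with the standard analysis.

1. Calculate each neuron's change in rate and threshold. Your thresholds were measured at equal interspike voltage and can be compared directly.
2. Plot the individual changes to check that opposing responses are not cancelling.
3. Put a confidence interval on each mean change. For scale, block in cerebellar nuclear neurons lowers threshold by around 1.5 to 4 mV and speeds firing by around 15 to 20 percent.

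If your intervals exclude meaningful effects, state that dendrotoxin-sensitive channels contribute little to somatic firing under your conditions. Mention the Purkinje responses in the paper. You have no reason to repeat the series with new toxin.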